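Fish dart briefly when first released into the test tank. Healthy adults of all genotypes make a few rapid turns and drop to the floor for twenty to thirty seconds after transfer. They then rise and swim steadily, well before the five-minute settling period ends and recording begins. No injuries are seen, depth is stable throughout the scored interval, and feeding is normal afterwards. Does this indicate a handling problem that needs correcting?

No. A few rapid turns and a brief drop to the floor are the normal response to being moved into an unfamiliar tank. Your fish recover within thirty seconds, all genotypes do it, and depth is stable by the time you score, so the settling period is doing its job.

Carry on with the same transfer method and the five-minute wait, and note the usual recovery time in the protocol so that others know what to expect. Handling would only need another look if fish began injuring themselves, or if darting or freezing started to extend into the scored interval.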